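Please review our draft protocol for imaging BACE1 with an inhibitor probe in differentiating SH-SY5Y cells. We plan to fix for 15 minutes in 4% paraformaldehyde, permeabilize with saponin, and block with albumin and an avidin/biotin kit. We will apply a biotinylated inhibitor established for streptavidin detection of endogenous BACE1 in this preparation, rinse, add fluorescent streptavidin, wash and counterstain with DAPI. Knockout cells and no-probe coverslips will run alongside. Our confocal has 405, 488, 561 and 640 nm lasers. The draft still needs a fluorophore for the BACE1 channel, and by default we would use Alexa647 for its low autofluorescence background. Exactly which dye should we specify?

Endogenous BACE1 is likely to give a modest signal, so the dye needs to be bright in a channel with little background. Paraformaldehyde adds autofluorescence mainly in the blue and green, where cellular flavins also emit. If differentiation uses retinoic acid, any retinoid fluorescence will likewise lie at short wavelengths. DAPI can photoconvert to species that contaminate the green channel, but contributes negligibly under 640 nm excitation. These considerations all favor far-red detection, and Alexa Fluor 647, which absorbs near 650 nm, matches the available laser.

The next question is whether the dye could disturb the probe. A bulky, charged fluorophore attached directly to a small inhibitor can change its affinity or access to the target. Here, however, the inhibitor binds first and the dye arrives on streptavidin, a detection method already established in this preparation. That also answers the concerns that fixation might destroy the binding site or that saponin might give streptavidin inadequate access.

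The blocking reagents could have effects of their own. Avidin masks endogenous biotin, notably on mitochondrial carboxylases, but its spare sites could capture the biotinylated inhibitor. The kit's biotin step fills those sites, and its normal washes remove free biotin before detection. Any residual binding of the fluorescent conjugate, including sticking caused by the dye's charge, will appear on the no-probe coverslips. Inhibitor binding to other aspartyl proteases, such as cathepsin D, will appear in the knockout cells and would not depend on the dye.

Finally, Alexa Fluor 647 can be quenched by phosphines or driven into dark states by thiols, but the protocol includes neither.

None of these risks gives a reason to depart from the default. The draft should specify Alexa Fluor 647 conjugated to streptavidin, excited at 640 nm with emission collected at roughly 655 to 720 nm, and the staining can proceed as planned.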